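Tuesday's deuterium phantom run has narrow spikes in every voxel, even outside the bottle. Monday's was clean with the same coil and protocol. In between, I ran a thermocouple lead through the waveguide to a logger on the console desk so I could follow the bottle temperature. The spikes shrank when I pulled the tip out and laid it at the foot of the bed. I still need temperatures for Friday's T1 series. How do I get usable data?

The thermocouple lead is almost certainly carrying RF interference into the room. A waveguide stops shielding once a conductor passes through it, and moving the tip away from the coil weakened the coupling. The interference isn't spatially encoded, so it appears outside the bottle too.

To confirm this, take a short noise scan with the transmit voltage at zero, then repeat it with the lead completely out of the room and waveguide. If the spikes disappear, these are your options for Friday, best first.

1. Borrow a fibre optic thermometer, which can use the same waveguide and gives you continuous readings.
2. Otherwise, leave the bottle in the magnet room overnight, insulate it with foam, and measure its temperature outside the room immediately before and after the series. This is usually enough at room temperature, since deuterated water T1 changes by only about 2 to 3% per degree. For a warmed bottle, measure between T1 runs and shuffle the inversion times so that cooling doesn't systematically bias the fit.
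3. If you need continuous thermocouple readings, route both wires through a low-pass feedthrough filter bonded to the penetration panel. Check that it attenuates well at your deuterium frequency, and compare readings with another thermometer because the extra junctions can add an offset. Ferrites and running the logger on batteries may help, but may not be enough alone.

If the spikes persist with the lead removed, switch off the logger and unplug its supply, then check the door seal and any cables you disturbed. Run a final noise scan in Friday's exact setup, and repeat your first inversion time at the end to check for drift.

Tuesday's data may still be usable if the spikes sit clear of the water peak and you can exclude them from the fit. If they overlap it, repeat the run.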